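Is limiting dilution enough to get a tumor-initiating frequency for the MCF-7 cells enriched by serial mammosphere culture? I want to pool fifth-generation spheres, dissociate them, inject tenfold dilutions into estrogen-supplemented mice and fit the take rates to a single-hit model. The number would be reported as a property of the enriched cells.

That fit gives a frequency for the whole suspension, whichever cells start the tumors. Selected pools can keep their phenotype yet contain many genetically parental-like cells that produce nearly every tumor. Invasion selection can end that way, and sphere selection conceivably could too.

Find an inherited marker for the enriched population, such as a copy-number change, and compare its share in the injected suspension with its share in each tumor. Credit only populations you get back. Until you have those data, report the frequency for the pooled culture, with the initiating cells unidentified.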